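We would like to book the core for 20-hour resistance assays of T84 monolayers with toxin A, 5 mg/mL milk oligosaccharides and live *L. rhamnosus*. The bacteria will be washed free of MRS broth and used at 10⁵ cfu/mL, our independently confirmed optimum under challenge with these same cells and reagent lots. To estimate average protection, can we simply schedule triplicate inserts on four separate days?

Protection by leftover broth is the usual concern, and washing removes it. Your plan also rests on a single dose of something that multiplies overnight. That can mislead when the starting population is so large that a supplement no longer improves its growth. Perhaps partly for that reason, this combination fails above 10⁷ cfu/mL, even though unchallenged monolayers look healthy, and replication would merely repeat the false negative.

For that to happen, the inoculum must lie outside the protective range. Yours was selected under challenge, in the very conditions you will use, so a single dose is appropriate.

Book the four days as proposed. Run your normal controls on each plate, average the triplicates within each day, and report mean protection with a confidence interval, treating the days as four independent replicates.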